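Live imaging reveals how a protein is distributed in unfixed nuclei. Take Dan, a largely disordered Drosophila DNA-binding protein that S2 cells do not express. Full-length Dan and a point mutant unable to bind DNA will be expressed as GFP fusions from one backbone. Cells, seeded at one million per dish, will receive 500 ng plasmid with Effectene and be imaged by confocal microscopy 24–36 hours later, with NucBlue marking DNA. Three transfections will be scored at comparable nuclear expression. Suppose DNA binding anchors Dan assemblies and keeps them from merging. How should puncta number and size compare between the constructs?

Both fusions start from the same backbone, and there is no endogenous Dan to tether the mutant indirectly. Some mutant could be degraded or left in the cytoplasm, but matching nuclear expression accounts for that.

GFP could encourage clustering, since some variants dimerise weakly. However, both proteins carry the same tag, and GFP alone is normally diffuse. It might shift the concentration at which puncta appear, but to reverse your comparison it would have to override the anchoring in a construct-specific way, which is unlikely. Monomeric GFP is a sensible choice.

Inside the nucleus, protein divides between puncta and a diffuse pool. Losing DNA binding could leave more mutant diffuse if DNA also helps nucleate assemblies. That should mainly matter in dim cells, because transient expression usually supplies abundant protein, and 24–36 hours allows ample time for merging. At imaging, the smallest anchored puncta may blur together or go undetected, understating the difference without plausibly reversing it.

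I would therefore expect full-length Dan to form many small puncta associated with NucBlue-stained chromatin, and the mutant to form fewer, larger, rounder ones, probably in DNA-poor spaces. Count through whole-nucleus z-stacks, and use a short time-lapse to check that the mutant puncta merge.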